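How can you block a process and still get its product? The drug fosmidomycin stops malaria parasites from making essential lipids called isoprenoids. Yet parasites grown with human plasma scavenge a substitute, probably geranylgeraniol, and so tolerate more drug. Stripping lipids from the plasma exposes more of their vulnerability.

Similarly, human cells use a folding helper, COSMC, to support the enzyme that builds a particular surface sugar. Delete the helper and faint staining for the sugar can remain, probably because a relative fills in. In both cases, measuring the end result lumps a second supply together with the first.

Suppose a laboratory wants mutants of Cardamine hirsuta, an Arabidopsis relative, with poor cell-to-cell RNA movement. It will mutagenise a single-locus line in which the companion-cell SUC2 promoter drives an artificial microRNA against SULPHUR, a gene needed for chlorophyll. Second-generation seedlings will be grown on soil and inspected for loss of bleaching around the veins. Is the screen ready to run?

Here, local spread corresponds to the parasite's own synthesis, and delivery in phloem sap to the scavenged lipid or spare helper. In Arabidopsis, vein bleaching can survive serious defects in secondary plasmodesmata, the channels made through existing cell walls, probably because RNA still reaches the phloem through primary channels. Cardamine may behave likewise, in which case good mutants would be thrown away.

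Phloem cannot be stripped out like plasma lipids, so move the RNA's source before starting. Use the epidermal ATML1 promoter, making bleaching depend on passage through secondary channels to the green mesophyll beneath. Confirm epidermal expression in this species, choose a pale but fertile line, and screen for partly regreened blades, ideally with epidermal silencing intact. Crossing hits into the SUC2 line would test for masking. Before rejecting any plant for having less microRNA, compare its mesophyll/epidermis microRNA ratio with its parent's, and keep it if that ratio falls.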